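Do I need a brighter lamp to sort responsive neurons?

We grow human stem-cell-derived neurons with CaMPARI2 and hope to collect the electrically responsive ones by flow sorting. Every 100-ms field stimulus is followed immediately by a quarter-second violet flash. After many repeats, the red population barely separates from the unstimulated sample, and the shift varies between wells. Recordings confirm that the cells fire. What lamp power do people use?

Try moving the flash later before buying anything. CaMPARI2's convertibility can keep rising after a short burst has finished, so immediate light could explain both the small shift and the scatter. Keep your quarter-second flash, but start it about 500-750 ms after stimulus onset. This guidance is borrowed from zebrafish and hasn't held in every lab, so test wells at 250, 500, 750 and 1,000 ms with equal light. Include control wells whose flash ends as stimulation begins, and pick the delay giving clear, repeatable red/green separation from them.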